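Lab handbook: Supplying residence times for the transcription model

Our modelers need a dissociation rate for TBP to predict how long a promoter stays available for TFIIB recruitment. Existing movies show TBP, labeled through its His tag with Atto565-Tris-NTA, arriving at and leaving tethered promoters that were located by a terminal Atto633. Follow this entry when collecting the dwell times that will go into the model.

1. Build a unique NdeI site about six bases from the labeled primer's 5′ end. Atto633 reportedly attracts Atto565-Tris-NTA, adding false dwells at DNA positions that background subtraction misses.
2. Map under gentle illumination, then digest in darkness. Bleaching would leave potentially sticky remnants attached.
3. Wash, correct drift, and reject spots still glowing, because they retain dye.
4. Only then add TBP, and fit dwells at the saved coordinates.
5. Compare cut and uncut control DNA using labeled TBP and free label, because the evidence is only qualitative. Omit digestion if they match.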